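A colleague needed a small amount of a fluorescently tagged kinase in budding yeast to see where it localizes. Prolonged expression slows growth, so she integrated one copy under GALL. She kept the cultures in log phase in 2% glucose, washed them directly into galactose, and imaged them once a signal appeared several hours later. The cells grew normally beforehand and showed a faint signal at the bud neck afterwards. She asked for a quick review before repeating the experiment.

Check first which medium held the promoter off. Here it was glucose right up to the wash, so GALL is a sound choice and she should repeat the experiment as it stands.

Concern would arise if the cells had spent time in raffinose. There, GALL leaks more than full-length GAL1 even though its induced output is about 50-fold lower, probably because it has lost half of the Gal4 site pair needed for complete Gal80 repression. Such a protocol would call for comparing stable single-copy reporters in raffinose. Her cultures had the additional repression that Mig1 provides in glucose, and low induced expression is just what she wants. Moving to GAL1 would risk overproducing the kinase for little gain.

For the repeat, she should again keep the cultures from exhausting their glucose, wash thoroughly, and image an untagged strain with the same settings. A lag is normal after glucose growth and does no harm to a localization experiment. Since GALL output fluctuates, she should score many cells before reporting the bud neck pattern.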